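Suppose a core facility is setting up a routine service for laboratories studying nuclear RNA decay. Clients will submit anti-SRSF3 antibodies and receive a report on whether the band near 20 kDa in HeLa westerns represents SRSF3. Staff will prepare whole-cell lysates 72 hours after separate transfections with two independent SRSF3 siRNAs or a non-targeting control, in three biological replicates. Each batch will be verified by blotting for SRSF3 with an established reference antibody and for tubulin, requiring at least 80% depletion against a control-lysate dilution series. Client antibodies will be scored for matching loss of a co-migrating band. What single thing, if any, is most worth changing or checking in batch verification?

Batch verification has to establish that the knockdown lysates contain much less SRSF3 than the controls, so that loss or persistence of a client's band can be interpreted.

One possible failure is inadequate depletion. SRSF3 regulates its own expression through an unproductive splice form, which can buffer a knockdown. However, verification measures the protein itself in every batch, so any such compensation would be seen. The dilution series also guards against nonlinear detection making a modest reduction look like 80%.

Another is apparent loss without real depletion. SR proteins change their localization and extractability with phosphorylation, but whole-cell lysates largely remove redistribution as an explanation. A reference antibody could be sensitive to phosphorylation, yet it is implausible that two independent siRNAs against SRSF3 would both erase its epitope while leaving the protein in place.

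Loading deserves consideration because SRSF3 depletion can slow growth and alter many transcripts by 72 hours. Tubulin might shift somewhat, but it would have to rise severalfold relative to other proteins to turn a poor knockdown into an apparent fivefold loss. A total-protein stain would therefore be unlikely to change which batches are usable.

Finally, a client antibody might recognize a different protein that falls after transfection. Two independent siRNAs make a shared off-target effect unlikely. A true downstream target would fall with both, but it would also have to cross-react with the antibody, co-migrate with SRSF3 and decline to a matching degree. The closest relative, SRSF7, normally runs near 35 kDa, well clear of the scored band. That coincidence is too remote to justify routine rescue experiments for a report confined to one band in HeLa westerns.

None of these leaves a material risk of passing a misleading batch, and verification should go ahead as designed.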